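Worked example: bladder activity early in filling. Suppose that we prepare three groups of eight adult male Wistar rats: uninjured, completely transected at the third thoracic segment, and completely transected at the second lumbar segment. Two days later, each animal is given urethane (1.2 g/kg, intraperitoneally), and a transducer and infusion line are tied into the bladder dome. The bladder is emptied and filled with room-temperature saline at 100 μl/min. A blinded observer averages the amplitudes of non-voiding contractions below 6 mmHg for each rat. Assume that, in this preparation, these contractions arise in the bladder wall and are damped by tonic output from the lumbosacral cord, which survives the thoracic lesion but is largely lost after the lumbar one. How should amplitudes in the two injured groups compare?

Cystometry under urethane was developed largely to study reflex voiding in animals with intact cords, so it is worth asking what carries over. Urethane can depress bladder reflexes, and two days after transection voiding will be absent or poor anyway. Your contractions, however, arise in the wall and don't need that reflex. To erase the contrast, the anaesthetic would have to nearly abolish either the muscle activity or the tonic damping. Both injured groups receive the same dose, and you have specified that damping survives the thoracic lesion in this preparation. Urethane may therefore shift absolute amplitudes, but is unlikely to change their order.

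The method also assumes a bladder that hasn't been overstretched. Both injured groups will retain urine, and severe distension could weaken contractions. Yet it would have to be considerably worse after the lumbar lesion to cancel the loss of inhibition. With regular bladder expression, and the same emptying and filling procedure, I would expect this to be secondary. Two days also allows much less remodelling than a chronic injury.

Finally, the 6 mmHg limit presumes that the activity of interest stays within a low-pressure range. If it caps individual amplitudes, it could discard the largest disinhibited contractions and shrink the difference. Early filling contractions are generally small, so a reversal would need a large part of the distribution to cross that limit, which seems unlikely. Counting excluded events would show whether much is being lost.

You should expect larger mean amplitudes after the second lumbar transection than after the third thoracic one. The lumbar lesion releases the wall's own activity from spinal damping, whereas the thoracic group retains that restraint and should stay nearer the uninjured rats. The information given supports that direction, but not a particular fold difference.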